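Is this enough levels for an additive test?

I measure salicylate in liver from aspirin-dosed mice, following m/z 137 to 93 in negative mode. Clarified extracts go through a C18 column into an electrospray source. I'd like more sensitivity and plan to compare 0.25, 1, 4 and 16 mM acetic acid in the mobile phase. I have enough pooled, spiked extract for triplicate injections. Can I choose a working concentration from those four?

Salicylate signal can depend sharply on an additive when the ions come from a crystalline matrix whose texture the additive changes. In MALDI with sprayed norharmane, for instance, peracetic acid gives fine crystals and better signal near 5 mM, yet becomes harmful at twice that. Such work calls for tight spacing and a look at the crystals on tissue.

Your analyte reaches the source in solution, straight from a column. There is no crystal coating, and acetic acid's effects on pH and electrospray response are generally gradual. Your fourfold series is a sensible way to choose.

Equilibrate the column fully with each mobile phase, then inject a blank and three aliquots of the pool. Compare salicylate peak area, signal-to-noise ratio, retention and peak shape. Use the analyte's own response, because a ratio to a labeled standard cancels changes that affect both. Repeat the first condition at the end to check for drift. Then take the level with the best signal-to-noise ratio among those that give acceptable chromatography.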